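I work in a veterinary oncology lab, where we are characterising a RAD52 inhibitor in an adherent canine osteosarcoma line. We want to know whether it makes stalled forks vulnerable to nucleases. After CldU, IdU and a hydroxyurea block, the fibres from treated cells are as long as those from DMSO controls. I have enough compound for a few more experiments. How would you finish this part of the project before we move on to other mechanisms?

Repeat the assay with an S1 nuclease digestion before you spread the DNA. MRE11 can strip one nascent strand from a reversed fork while sparing the other, and the spared strand carries enough label to look like an intact tract. S1 removes that single strand and makes the loss measurable. Your present slides cannot distinguish this outcome from real protection.

1. Run neutral comets first to find a time before double-strand breaks appear, since resected breaks also expose nascent DNA. Try 2 mM hydroxyurea for four hours initially.
2. Label as before. Stall DMSO and inhibitor cultures with and without the MRE11 inhibitor mirin at 50 µM, and keep unstalled controls. Every condition needs two wells.
3. Extract the cells on the plate for 5–10 minutes with 0.5% Triton X-100 in 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂ and 300 mM sucrose.
4. Wash in PBS, then in digestion buffer, which is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
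5. Add 20 U/mL S1 to one well and plain buffer to its partner. Leave both at 37°C for 30 minutes.
6. Wash in digestion buffer, then PBS containing 0.1% BSA. Scrape, pellet, lyse and spread.

The deciding comparison is IdU length in dual-labelled fibres from S1-treated inhibitor and S1-treated DMSO wells. Look for shortening that is absent without enzyme and reversed by mirin.

Because S1 cleaves daughter-strand gaps as well, follow up with native IdU immunofluorescence. Label nascent DNA for 20 minutes and, separately, parental DNA for 24 hours with a two-hour chase. Degradation should brighten the nascent signal unless mirin is present, although brightness cannot tell you the length lost.

This fibre behaviour has only thin support, from a single fibroblast line. Spend your remaining compound on replicates to learn whether it holds in dog cells.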